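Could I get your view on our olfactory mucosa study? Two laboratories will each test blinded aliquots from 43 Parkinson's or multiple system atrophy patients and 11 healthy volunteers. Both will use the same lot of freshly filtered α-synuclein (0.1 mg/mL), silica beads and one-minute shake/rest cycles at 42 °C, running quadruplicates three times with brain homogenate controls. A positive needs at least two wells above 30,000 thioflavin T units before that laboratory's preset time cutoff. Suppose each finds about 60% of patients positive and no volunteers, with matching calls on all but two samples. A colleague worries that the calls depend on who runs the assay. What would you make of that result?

My first thought is that the worry has a real mechanism behind it. Seeded aggregation responds to shaking, temperature and bead handling, and 30,000 fluorescence units can mean different things on different readers. Sharing a protein lot doesn't remove those differences, so a weakly seeding sample could cross the threshold in time at only one site.

But how much of that would this result allow? If the laboratory were driving the calls, I would expect different positive rates or many mismatched samples. Instead, 52 of 54 blinded calls match, about 96%. With roughly 26 positives at each site, chance alone would give about 50% agreement, so kappa is roughly 0.93. Any handling or reader differences have already had their opportunity to show, and they changed at most two calls. I would look at whether those two lie near the time cutoffs.

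So I would read this as good evidence that the calls are reproducible between these two laboratories, using this protocol, protein lot and their preset cutoffs. The result doesn't support your colleague's worry. Both sites miss largely the same 40% of patients, which points to the specimens or the assay's sensitivity, so a negative would not exclude disease.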